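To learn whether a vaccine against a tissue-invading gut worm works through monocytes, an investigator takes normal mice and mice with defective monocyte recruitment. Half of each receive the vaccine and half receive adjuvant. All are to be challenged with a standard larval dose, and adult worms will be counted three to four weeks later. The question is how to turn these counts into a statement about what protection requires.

Let A and B be the mean burdens of control and vaccinated normal mice, and C and D those of control and vaccinated deficient mice. The usual interaction asks whether D/C differs from B/A, so it needs all four means.

Each mean, in turn, needs living animals. Heligmosomoides polygyrus larvae develop in the intestinal wall and break back into the lumen around days 7–9. After 200 larvae, unvaccinated CCR2-deficient mice can die at this stage with intestinal bleeding, whereas vaccinated ones survive and clear the infection. Thus C may not exist, or may describe a few unusual survivors. The difference D − B does not contain C, which leads to this procedure.

1. Pilot the challenge in a few unvaccinated deficient mice, because the evidence is limited and losses may vary with colony, microbiota and dose. If depleting cells, include vaccinated and uninfected depleted animals.
2. Set humane endpoints. Follow weight, pallor, posture and faecal blood closely on days 6–10, and examine casualties for bleeding.
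3. If the pilot shows deaths, sample the vulnerable group and matched comparators on days 5–6. This measures establishment and recruitment, but comes too early for expulsion. A lower dose for all groups needs a separate pilot.
4. Report D − B with a confidence interval, using A to confirm that the challenge took.
5. Express protection in deficient mice as 1 − D/A if C is lost, naming the borrowed denominator. Test the interaction only when all groups remain largely intact.
6. Present survival with the counts, and label a lost group unavailable, never zero.
7. Verify that the target cells are reduced in the intestine, and search the wall for live worms.

If B and D both approach zero, the disrupted pathway is dispensable for clearance, though other macrophages may contribute. Deaths among deficient controls indicate a separate role in surviving infection, by an unknown mechanism.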